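Conditions chosen for one transformation can cause another, whose products are then taken for the expected ones.

A chemist heating a biaryl with thiolate to uncap two methylated sulfurs may instead lose one sulfur and form a ring. The methyl signals vanish from the NMR spectrum either way, so the wrong compound looks like success.

A microscopist distinguishing sister chromatids relies on digesting only the DNA strand containing BrdU. Strongly acidic fixation of fly testes gives signal even without that label, probably because it breaks both strands and lets the enzyme in.

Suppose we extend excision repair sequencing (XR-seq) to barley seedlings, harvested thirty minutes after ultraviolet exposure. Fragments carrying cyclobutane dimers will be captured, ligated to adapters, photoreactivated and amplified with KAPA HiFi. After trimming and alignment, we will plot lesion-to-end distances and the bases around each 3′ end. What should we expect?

Amplification is assumed to do nothing but reproduce its input, so any novel product will look like biological variety. The polymerase stands where the thiolate and acid stood, unligated fragments are the unintended substrate, and clean alignment reassures as falsely as the missing methyl signals.

KAPA HiFi can amplify fragments without a 3′ adapter, probably by mispriming on insert bases matching the adapter's start. These are trimmed away. Expect, possibly, a minority of short reads ending too near the lesion, with a downstream motif suggesting a second mode of cutting. Plant libraries can carry this signature, but its size in barley needs measuring.

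1. Retrieve three reference bases beyond every 3′ end, respecting strand.
2. For each length, calculate the fraction matching the adapter's first three bases.
3. Divide by the product of those bases' background frequencies.
4. If matches are enriched, chiefly in short reads, discard them at all lengths. Never extend them.
5. Exclude matching background sites, since roughly 1–2% of genuine cuts are also removed, and then plot incisions.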